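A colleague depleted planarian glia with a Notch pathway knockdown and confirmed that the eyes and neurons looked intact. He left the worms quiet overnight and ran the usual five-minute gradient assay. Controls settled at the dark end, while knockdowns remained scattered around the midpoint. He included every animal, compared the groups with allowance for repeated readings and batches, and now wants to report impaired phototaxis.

His assay supports that report. Testing before and after 20 minutes of shaking under a lamp is useful when glia-depleted worms look nearly normal at rest, because sustained stimulation can expose a hidden weakness. These knockdowns already fail after a quiet night, so the extra challenge would add little. He should present the comparison as it stands and use speed and heading to describe whether movement or orientation is affected. He should attribute the impairment to the knockdown, since the Notch pathway is also expressed outside glia.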